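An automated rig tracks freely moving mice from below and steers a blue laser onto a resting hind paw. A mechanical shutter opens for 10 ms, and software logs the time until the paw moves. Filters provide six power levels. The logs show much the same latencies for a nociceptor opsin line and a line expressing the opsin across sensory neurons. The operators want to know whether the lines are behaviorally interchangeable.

The shutter gives every stimulus the same steep leading edge. Filters change its height, so all six settings sample one time course, in which recruited afferents fire nearly simultaneously.

Write latency as L = D + W, where D is the conduction and motor delay and W is the wait for enough net excitation. A synchronous volley makes W small in both lines. Yet W is where differences in sensory integration would appear. Slowly rising light lengthens it, and because D is comparatively steady, scatter in L then mostly reflects scatter in W. Both typical latency and its variability thus become informative.

Add analog power control and command I(t) = Imax × t/(15 s), closing the shutter at withdrawal. Select a common Imax that brings the faster line to respond in about 1–2 s. Counterbalance pulses with at least seven ramps per animal, then compare per-mouse medians and SD/mean. Log timeouts as censored, confirm that the beam stayed on target, and test opsin-negative mice for heating.

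Support comes from few lines, and opsin desensitization may also affect W, so any separation will not establish a mechanism.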